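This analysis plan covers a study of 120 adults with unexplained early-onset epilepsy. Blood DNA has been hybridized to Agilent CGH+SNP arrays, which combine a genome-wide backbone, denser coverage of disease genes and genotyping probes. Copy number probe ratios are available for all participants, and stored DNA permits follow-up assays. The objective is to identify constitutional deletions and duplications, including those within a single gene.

A stringent score threshold is the natural first choice for limiting false discoveries. We will avoid it because ADM-2 scores scale with the square root of probe count, favouring wide, weak artifacts over narrow, real variants. Choosing 8 over 6 could forfeit around half of the latter.

Calling will use threshold 6 with centralization and GC correction, omitting Fuzzy Zero. Eligible intervals will contain at least two copy number probes and average beyond ±0.3 in log2 ratio. To advance, at least one third of their probes must reach +0.5 for duplications or −0.8 for deletions, rising to two probes for three-probe intervals.

Two reviewers will assess every profile, including uncalled epilepsy genes, against local background. Reported variants will require qPCR confirmation. Arrays with a derivative log ratio spread of 0.3 or higher will be repeated, and suspected mosaics will be analysed without these amplitude filters.

Because the cutoffs are unproven on this design, we will lock them only after counting the confirmed small variants and refuted calls that each option retains.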